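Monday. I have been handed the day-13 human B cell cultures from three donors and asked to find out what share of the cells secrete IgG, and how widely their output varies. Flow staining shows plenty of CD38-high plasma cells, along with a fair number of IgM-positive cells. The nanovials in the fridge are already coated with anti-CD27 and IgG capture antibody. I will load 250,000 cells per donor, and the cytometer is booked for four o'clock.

My first thought was that ice would suffice, but even a trickle from crowded plasma cells will reach everyone's nanovials. That IgG will never wash off, and I would count my IgM cells as secretors. So I will put unconjugated anti-IgG into the cell suspension first, at 25 µg/mL, and then load cold. I must strain and rinse it out before warming, or it will soak up what I want to measure. I will stop capture at 30 minutes, because saturated nanovials would flatten the spread I was asked about.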